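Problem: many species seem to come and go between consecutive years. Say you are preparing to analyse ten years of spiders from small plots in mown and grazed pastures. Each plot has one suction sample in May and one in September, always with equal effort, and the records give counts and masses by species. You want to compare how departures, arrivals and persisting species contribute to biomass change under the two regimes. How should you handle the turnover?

**Diagnosis.** A spider species can go uncaught while still present, so some turnover appears even without change. Do not remove it by subtracting a shuffle of two years that holds their totals fixed. That null carries the decline in catch, and subtracting it makes losses look too small.

**Remedy.** Measure the noise between random halves of a single year's catch.

1. Combine May and September for each plot-year. With N spiders, draw a Poisson number k with mean N/2. Send k randomly chosen spiders, without replacement, to half A and the others to B. Draw again if either would have none.

2. Treat A versus B as a comparison across zero years. Species only in A give the loss, as negative biomass. Species only in B give the gain. What remains of the difference belongs to shared species.

3. Separate loss and gain into richness and identity. Richness is the species count lost or gained multiplied by mean biomass per species in the half they came from, with loss negative. Identity is whatever is left.

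4. Make every between-year comparison from these same halves, as whole catches would not match the baseline's effort. Use years one to five as starts, keep lags represented by two or more year pairs, and label results per half-sample.

5. Apply sign(x)√|x| to each component. Model it on lag, zero included, crossed with management, with random effects for plot, start year and comparison year.

6. Repeat on 1,000 random subsets, using each plot-year at most once per subset. Summarise with the median and the 2.5th and 97.5th percentiles.

7. Plot sample coverage and the baseline through the calendar years, because dwindling catches can lower both.

**Interpretation.** Evidence that halves behave like field replicates comes from just one suction-sampled grassland. Run the models again with lag zero omitted, and report the mowing and grazing trends that survive.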